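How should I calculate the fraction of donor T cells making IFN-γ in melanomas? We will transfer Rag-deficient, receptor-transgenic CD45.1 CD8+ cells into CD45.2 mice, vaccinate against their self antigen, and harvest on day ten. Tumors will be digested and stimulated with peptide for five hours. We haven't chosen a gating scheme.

A fraction misleads when impaired cells lose the mark that admits them to its denominator. High-dose cisplatin, for instance, fades the identifying protein of inner ear hair cells, so survivors go uncounted. Tumor T cells can similarly escape tetramer staining, probably through low receptor density or affinity, inflating their apparent function.

That error requires identification through the antigen receptor. Your donor cells all share one specificity and carry CD45.1, which identifies them however poorly that receptor binds. Use the standard congenic approach: gate live CD45.1-positive donor T cells, and divide the IFN-γ-positive number by all cells in that gate, subtracting the unstimulated background.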